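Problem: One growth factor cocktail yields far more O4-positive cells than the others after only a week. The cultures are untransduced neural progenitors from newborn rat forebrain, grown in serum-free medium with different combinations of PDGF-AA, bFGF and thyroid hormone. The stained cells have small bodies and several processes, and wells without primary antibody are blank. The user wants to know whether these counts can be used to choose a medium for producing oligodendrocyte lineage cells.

Yes, use the O4 counts. O4 becomes misleading when Sox10 is forced into adipose stromal cells, because that factor alone induces the antigen in flat cells that have not fully converted. Such screens need myelin-associated glycoprotein (MAG) plus morphology, scored no sooner than three to four weeks.

These cultures are neural progenitors carrying no transgene. They acquire O4 through their normal developmental program, in which it marks late precursors and oligodendrocytes, and a week is a reasonable time for it to appear.

Proceed as usual. Stain unpermeabilized cells for O4, counterstain the nuclei, and image every well with the same settings and sampling pattern. Calculate 100 × O4-positive cells / intact nuclei for each medium. Report the number of positive cells per well too, since media can differ in growth and survival. Choose the medium that performs best across independent preparations. There is no reason to delay the endpoint or require MAG, which appears later in normal development and would miss genuine precursors.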